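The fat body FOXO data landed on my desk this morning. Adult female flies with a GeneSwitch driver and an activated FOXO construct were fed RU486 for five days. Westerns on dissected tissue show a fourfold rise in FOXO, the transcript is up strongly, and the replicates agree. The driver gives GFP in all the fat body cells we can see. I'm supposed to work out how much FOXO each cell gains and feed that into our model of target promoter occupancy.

If I simply type in fourfold, I may be modelling a cell that doesn't exist. A few cells loaded with FOXO among many unchanged neighbours would give the same band, just as reproducibly. The GFP tells me the driver is on, but FOXO might be made or degraded differently from one cell to the next.

So my first job is a FOXO stain on fed and unfed females, at the same age and RU486 dose, on day five. I'll pick nuclei by DAPI to include the dark ones, and keep the brightest below saturation. If the entire distribution moves up, fourfold stands. If only part does, I'll draw a threshold from the unfed flies and get each animal's responding fraction, f.

For similar cells, with nonresponders at baseline, the responders' level is 1 + 3/f. A third responding would mean tenfold, though faint induction in the rest would bring that down. Occupancy saturates, so I'll compute it for each population and take the weighted average afterwards. Until I have images, I'll label fourfold as a tissue average and try several values of f.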